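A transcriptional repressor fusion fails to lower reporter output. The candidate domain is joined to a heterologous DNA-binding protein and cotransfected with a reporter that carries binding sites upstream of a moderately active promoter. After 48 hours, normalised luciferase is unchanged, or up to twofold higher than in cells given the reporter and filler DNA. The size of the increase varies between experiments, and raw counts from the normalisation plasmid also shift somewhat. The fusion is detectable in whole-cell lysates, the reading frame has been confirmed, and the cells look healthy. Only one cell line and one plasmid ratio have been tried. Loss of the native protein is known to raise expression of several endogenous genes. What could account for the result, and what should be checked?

The small rise is most likely a transfection or normalisation artefact, so repression has not yet been fairly tested.

1. The comparison is unmatched. Expression plasmids compete for transcription machinery in ways filler does not, and can lower the normaliser, inflating the ratio. Compare against the DNA-binding protein alone in the same backbone, and inspect both raw signals. In some systems the DNA-binding protein itself raises reporter output, which could hide modest repression, so check whether it gives a rise that needs the binding sites.
2. The dose is wrong. Excess fusion can sequester corepressors away from the reporter. Titrate effector to reporter from about 1:20 to 2:1, keeping total DNA constant with empty expression vector.
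3. The fusion is not reaching its sites. Check nuclear localisation, and test whether it blocks a VP16 fusion that binds the same sites. Add a localisation signal or swap the fusion orientation if needed.
4. The domain needs another context. Try a longer fragment, a cell line where the knockout has an effect, or an integrated reporter, since some repressors require chromatin.

Start with one titration plate including the DNA-binding protein alone, a KRAB fusion and a reporter lacking sites. Changes that persist without sites are nonspecific. If KRAB fails, fix the assay, and if it works, pursue the last two causes.

Should full-length protein also fail, it may repress those endogenous genes indirectly, which occupancy measurements and nascent RNA after acute depletion would test.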